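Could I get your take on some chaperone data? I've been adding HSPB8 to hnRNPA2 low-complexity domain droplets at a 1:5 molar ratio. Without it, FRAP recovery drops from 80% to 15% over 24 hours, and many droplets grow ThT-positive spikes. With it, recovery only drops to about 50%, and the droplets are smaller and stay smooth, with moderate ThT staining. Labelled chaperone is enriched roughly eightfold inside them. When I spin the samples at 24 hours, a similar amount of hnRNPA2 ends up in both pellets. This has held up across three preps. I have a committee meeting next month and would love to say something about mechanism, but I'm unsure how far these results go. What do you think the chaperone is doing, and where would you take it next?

My best guess is that HSPB8 enters the droplets and slows their conversion to fibrils, probably by binding the segments that would otherwise stack into cross-beta structure. For the committee, you can say that it partitions into condensates, preserves mobility and suppresses visible spikes. You can't yet say that it prevents fibrils, or which step it blocks.

The similar pellets fit this, because droplets, gels and fibrils all sediment. Moderate ThT is ambiguous, since the dye also brightens in viscous droplets, and even smooth droplets that look no brighter than fresh ones don't rule out fibrils. The main alternative is that HSPB8 acts at the surface, limiting both fusion and nucleation there, which would explain the smaller droplets. Look for a bright rim in your existing images, and compare FRAP in droplets of matched size, since size affects recovery.

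I'd first ask what is in those pellets. Dilute 24-hour samples tenfold into a buffer that dissolves fresh droplets, spin, and quantify the resistant protein on a gel. Less with HSPB8 would show that it keeps the material reversible. Equal amounts would suggest that it redirects assembly into a gel or short fibrils. Check by negative-stain EM either way, since labile fibrils may dissolve too. Alongside, follow whole-sample ThT in a plate reader, where a longer half-time with HSPB8 would support slower fibril formation.

Next, add HSPB8 at 0, 6 and 24 hours. Protection only on early addition points to nucleation, arrested spikes point to an effect on growth, and restored FRAP would mean reversal, which I wouldn't expect without Hsp70. Pair this with 1 to 5% sonicated seeds. If they bypass protection, HSPB8 mainly acts on primary nucleation, whereas continued protection suggests it also blocks growth or secondary nucleation.

Those experiments should fit into a month. Include a chaperone-only sample and an unrelated protein at the same concentration, and follow one set to 72 hours to distinguish delay from lasting protection. Afterwards, I'd titrate from 1:50 to 1:2 and try the disease mutant K141E. If it enters droplets equally well but protects less, you'll have separated recruitment from chaperone activity, which would make a strong next aim.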